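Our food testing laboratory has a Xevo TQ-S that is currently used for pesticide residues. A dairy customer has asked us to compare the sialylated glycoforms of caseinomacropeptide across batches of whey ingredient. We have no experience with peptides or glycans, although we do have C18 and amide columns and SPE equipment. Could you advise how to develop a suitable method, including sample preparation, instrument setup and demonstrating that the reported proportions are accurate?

I'd measure intact caseinomacropeptide on C18, since it is only about 7 to 10 kDa and digests awkwardly. First agree that proportions by glycan composition will satisfy the customer, as this won't locate attachment sites.

Dissolve powder to about 5 mg/mL protein, centrifuge, filter through a low-binding membrane and dilute into the linear range. Avoid TCA precipitation, which biases glycoform recovery, and hot acid, which removes sialic acid. Add SPE only if suppression demands it.

Start with water and acetonitrile containing 0.1% formic acid, running 10 to 50% organic over 25 minutes at 40 °C, ideally on a wide-pore column. Use positive electrospray near 3 kV and a 30 V cone, and calibrate to m/z 2000.

Harsh drying can strip sialic acid even when changing cone voltage has no effect, so try desolvation at 350 °C and 400 L/h for 0.15 mL/min. Caseinomacropeptide may behave differently from smaller glycopeptides, so look for less sialylated forms coeluting exactly with their parents. Adjust desolvation temperature, gas flow and capillary voltage together to minimise their share while keeping adequate signal.

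Scan a commercial standard, then build MRMs from multiply charged precursors to m/z 274 and 292, optimising collision energies. Include genetic variants A and B and their phosphorylation states. Outsource one high-resolution run to confirm assignments and reveal forms beyond your mass range.

Peak area percentages are not molar proportions, because responses differ. Check dilution linearity, spike recovery, blends of contrasting batches and triplicate preparations over three days. For accuracy, compare the implied glycan distribution and sialic acid content with independent released O-glycan and sialic acid assays. Without that agreement, report differences relative to a reference batch included in every run.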